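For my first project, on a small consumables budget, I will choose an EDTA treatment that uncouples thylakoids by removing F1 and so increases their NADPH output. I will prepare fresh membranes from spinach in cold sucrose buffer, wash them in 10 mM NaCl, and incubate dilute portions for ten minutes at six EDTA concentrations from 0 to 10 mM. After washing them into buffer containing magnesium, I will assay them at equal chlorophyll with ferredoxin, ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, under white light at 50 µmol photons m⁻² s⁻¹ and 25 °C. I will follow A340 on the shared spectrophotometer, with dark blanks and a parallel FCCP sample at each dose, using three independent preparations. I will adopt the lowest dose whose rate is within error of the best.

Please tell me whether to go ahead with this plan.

Your rule picks the start of a plateau, so what matters is whether the rates could level off for some reason other than complete uncoupling. That could happen if higher doses released the gradient while also reducing the membranes' ability to collect light or carry electrons.

The source of the membranes settles the first possibility. Spinach gathers light with integral chlorophyll proteins that stay through an EDTA wash, so samples matched for chlorophyll and returned to magnesium should absorb much the same light. You already test the second possibility, since damaged electron transport would lower the FCCP rate at the affected dose. Added ferredoxin and reductase replace what washing removes, and 2 mM NADP⁺ is ample for initial rates. The untreated pair, with and without FCCP, will show how much there is to gain at your chosen intensity.

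Go ahead with the six doses, dark blanks and three preparations as written, and keep your lowest-dose rule.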